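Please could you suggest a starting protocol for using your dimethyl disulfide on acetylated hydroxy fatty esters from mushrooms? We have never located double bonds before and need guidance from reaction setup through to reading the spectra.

Start with an overnight reaction catalyzed by iodine, running methyl oleate, acetylated methyl ricinoleate and a blank alongside. I'm assuming yours are methyl esters. Keep half of each sample untreated for comparison.

In a fume hood, dissolve 10 to 100 µg of dry esters in 50 µL hexane in a glass vial with a PTFE-lined cap. Add 100 µL dimethyl disulfide and 20 µL iodine in diethyl ether (60 mg/mL), and leave at 40 °C overnight. Add 0.5 mL hexane and shake with 5% aqueous sodium thiosulfate until colorless. Dry the upper layer over sodium sulfate, evaporate under nitrogen and redissolve in 50 to 100 µL hexane.

Inject 1 µL splitless at 280 °C onto a 30 m, 5% phenyl column. Program from 80 to 200 °C at 20 °C per minute, then at 5 °C per minute to 300 °C, and hold for 15 minutes. Scan m/z 40 to 600.

Look for new, later peaks. An ordinary monoene gains 94 mass units and breaks at the former double bond, giving two fragments whose masses sum to the molecular mass. Oleate gives 173 and 217, totaling 390. The ester fragment also loses methanol, giving 185, which tells you which end is which. It shifts by 14 for each carbon the bond lies from position 9. An acetoxy group adds 58 to its fragment but readily leaves as acetic acid (60), so for acetylated ricinoleate look for 217, 231 and 171, with a weak or absent molecular ion at 448.

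Mushrooms are usually rich in linoleate, which gives confusing mixtures, so isolate the hydroxy esters on silica, ideally before acetylation. Conjugated dienes also react untidily. To locate the hydroxyl itself, hydrogenate an unacetylated portion and run its trimethylsilyl ether.

Allylic acetates (acetoxy on the carbon next to the double bond) mostly exchange acetate for methylthio and stay unsaturated. Allow four days at room temperature, or check conversion at 40 °C. Look for two overlapping isomers 12 mass units below the starting ester, and minor products 94 above those. Sulfur enters at either end of the three-carbon allylic unit, so you need the hydroxyl position: the original double bond joins the other two carbons.

If your standards work but the samples still don't, try picolinyl esters.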